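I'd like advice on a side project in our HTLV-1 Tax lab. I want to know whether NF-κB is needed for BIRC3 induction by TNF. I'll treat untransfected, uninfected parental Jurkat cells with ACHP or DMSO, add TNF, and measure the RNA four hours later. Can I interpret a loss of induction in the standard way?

Yes. Extra care is needed when Tax is the inducer, because blocking NF-κB in T cells lowers Tax protein, which can mimic pathway dependence. Experience of that differs by lab, so check with a Tax blot in those projects. Your parental cells contain no Tax to lose, and you supply the stimulus yourself. Include unstimulated wells with and without ACHP, confirm blockade and viability, and run independent replicates. Then read reduced induction as evidence for NF-κB involvement, as you would with any such inhibitor.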